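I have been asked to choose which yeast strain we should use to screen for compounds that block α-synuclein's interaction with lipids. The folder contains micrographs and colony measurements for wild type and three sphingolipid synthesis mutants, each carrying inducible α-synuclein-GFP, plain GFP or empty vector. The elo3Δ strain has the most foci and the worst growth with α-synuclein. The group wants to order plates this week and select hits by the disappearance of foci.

My recommendation depends on whether those foci have anything particular to do with α-synuclein. Disturbed sphingolipid synthesis can send even GFP into puncta, and make it harmful, once it carries a plasma membrane anchor. Neither existing control loads membrane trafficking, so neither would reveal this. We could spend the whole screen finding compounds that restore general trafficking.

Before choosing, I will put GFP ending in the last nine residues of Ras2 into all four strains, using the α-synuclein vector and promoter. It must be comparably abundant, and both peripheral and harmless in wild type. I will count cells with foci about six hours after induction and measure growth at three days, dividing mutant by wild-type growth for each construct.

The best candidate is the strain where α-synuclein's ratio falls furthest below anchored GFP's. If both proteins form foci equally, I will advise against using foci to select specific hits. If their growth ratios also match everywhere, none of these mutants offers evidence of the specificity this screen needs.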